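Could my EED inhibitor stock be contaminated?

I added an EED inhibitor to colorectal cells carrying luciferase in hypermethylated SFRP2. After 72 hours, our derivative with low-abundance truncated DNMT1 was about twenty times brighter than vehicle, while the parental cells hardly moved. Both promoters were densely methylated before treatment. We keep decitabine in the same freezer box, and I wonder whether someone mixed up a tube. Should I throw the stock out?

Keep it for now, because clean EED inhibitor could do this. In a truncated DNMT1 hypomorph, dense methylation doesn't guarantee secure silencing. EED, EZH2 or class I HDAC inhibitors alone can induce by an order of magnitude or more, while parental cells respond weakly. Poor repressor recruitment by DNMT1 is the suspected reason, though evidence is limited to one allele and background.

Repeat with vehicle, your stock and decitabine separately, then bisulfite-sequence the promoter. Decitabine should give more light and reduce methylation. Genuine EED inhibition should leave methylation at the vehicle level.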